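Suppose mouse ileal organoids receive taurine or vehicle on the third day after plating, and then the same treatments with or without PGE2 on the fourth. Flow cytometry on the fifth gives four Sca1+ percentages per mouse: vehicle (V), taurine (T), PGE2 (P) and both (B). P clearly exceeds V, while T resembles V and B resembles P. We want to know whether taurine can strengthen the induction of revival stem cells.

As a simple model, write T = V + t, P = V + p and B = V + t + p + kY, where Y is spontaneous YAP activity at dosing and k is enhancement from sustaining it. Then (B − P) − (T − V) = kY.

Y fades after roughly 72 hours of culture, so this difference can vanish despite a large k. Meanwhile p stays positive, so PGE2's success cannot validate the negative.

Therefore give taurine on Day 1, add PGE2 on Day 2, harvest all groups on Day 3 and recalculate. The mechanism is inferred from one compound, so track Y by daily nuclear staining.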